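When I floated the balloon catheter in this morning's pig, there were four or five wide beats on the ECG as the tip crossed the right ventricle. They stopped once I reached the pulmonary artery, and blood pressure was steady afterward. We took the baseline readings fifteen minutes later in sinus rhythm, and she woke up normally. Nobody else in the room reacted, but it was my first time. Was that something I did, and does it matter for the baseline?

Your catheter caused those beats, but you did nothing wrong, and the baseline is fine. The tip brushing the right ventricular wall or outflow tract commonly triggers a short run of ectopy, which is why nobody reacted. The hemodynamic effect passes within seconds, so readings taken fifteen minutes later in sinus rhythm are valid. Just note it in the procedure record.

A few habits help keep it brief:

- Inflate the balloon fully in the right atrium so that it cushions the tip.
- Advance smoothly once you see the ventricular waveform, without lingering.
- If you've advanced about 15 cm more without a pulmonary artery trace, deflate, withdraw to the atrium and try again, since the catheter is probably looping.

If a run ever continues or drops the blood pressure, deflate, pull back and tell the anesthetist. Ectopy that stops as you reach the artery, as it did today, needs no treatment.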